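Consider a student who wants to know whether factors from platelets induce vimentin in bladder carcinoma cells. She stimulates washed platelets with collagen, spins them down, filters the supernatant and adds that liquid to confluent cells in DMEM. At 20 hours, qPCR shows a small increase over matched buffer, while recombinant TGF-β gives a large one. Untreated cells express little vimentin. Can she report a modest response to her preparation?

You would be right to hesitate if she had put intact washed platelets into that DMEM. In that setting, the medium's calcium can reduce induction, probably because platelets activate before they arrive at the cells, and you would titrate EGTA before calling the response weak.

But look at what went into her wells. It was filtered supernatant. The platelets had already been activated deliberately and removed, so none remained to activate too early. Chelating calcium would have nothing to protect, and it could disturb cell junctions and attachment.

She should keep her ordinary medium and do the ordinary analysis. She subtracts the reference gene's Ct from the vimentin Ct, subtracts the corresponding difference for matched buffer, and raises two to the negative of that number. She then reports the fold change and its variation across independent platelet preparations.

Her TGF-β control shows that the cells can induce vimentin, and their low baseline leaves room for a rise. So yes, she can report a modest response to this supernatant, at this dose and time.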